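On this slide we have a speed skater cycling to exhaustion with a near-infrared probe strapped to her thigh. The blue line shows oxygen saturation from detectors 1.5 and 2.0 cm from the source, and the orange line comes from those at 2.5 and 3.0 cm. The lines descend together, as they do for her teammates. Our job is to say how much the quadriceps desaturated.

You may want to say that two depths agree, so both must be reading muscle. But think about what they share. Skin pigment acts like a thin filter. It moves the intercept of log amplitude against distance, and we use the slope, so it hardly matters. Fat takes up part of the sampled volume and responds weakly to exercise. Even a skater's few millimetres can flatten blue and orange alike.

To expose that, look across people. Measure the fat at each skater's probe site. Take each person's fall from light work to exhaustion, and for each color fit fall = a + b × thickness, with a confidence interval on b. A downward slope points to dilution, although you must ask whether sex or fitness produced it. A level slope in one small team settles nothing.

Next, compare total hemoglobin, oxygenated plus deoxygenated, as 100 × (long − short)/short. Muscle has more than fat does, so an excess at depth suggests layers.

If thickness matters, say "probably attenuated" and allow for it in comparisons. The evidence is too thin to provide a correction factor.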